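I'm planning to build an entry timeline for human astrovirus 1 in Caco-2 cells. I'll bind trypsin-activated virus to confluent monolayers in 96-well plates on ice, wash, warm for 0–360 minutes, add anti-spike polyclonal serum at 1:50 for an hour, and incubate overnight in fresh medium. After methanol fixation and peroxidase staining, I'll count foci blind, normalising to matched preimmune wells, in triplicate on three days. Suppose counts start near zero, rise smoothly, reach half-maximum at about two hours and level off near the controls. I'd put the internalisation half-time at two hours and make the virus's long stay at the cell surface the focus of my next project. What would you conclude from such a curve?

A focus in this assay records an infection that the serum failed to stop. The curve therefore times escape from neutralisation, which equals internalisation only if antibody stops all surface virus and loses its effect as soon as a particle is taken up.

One concern is that anti-spike serum might only block attachment, but the near-zero starting counts show that it stops virus already bound. Nonspecific serum inhibition is largely covered by the preimmune wells. Residual antibody suppressing spread or staining is also unlikely to matter, since late additions give nearly control counts.

The harder question is what would happen if virus left the surface within fifteen minutes, then waited in endosomes before releasing its genome. Concentrated serum applied to warm cells for an hour is itself endocytosed and could reach those particles, while recycling could expose others again. This is particularly plausible because Caco-2 cells express FcRn, which both traffics IgG through endosomes and serves as an astrovirus receptor. Counts could then start near zero, rise as genomes reach the cytoplasm and plateau at control levels. The same curve would appear without a long surface stay, and preimmune serum would not reveal the difference. Recovery from chilling could add a lag, though probably not two hours.

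The supported reading is that bound infectious virus becomes resistant to this serum with a half-time of about two hours. Slow uptake remains possible, but there is a substantial risk that a later step sets the pace. Before building a project on surface residence, add one direct measurement over the same time course: stain chilled, unpermeabilised cells for external capsid, then fix, permeabilise and stain total capsid in another colour. Particles remaining outside for about two hours would support the project, whereas much earlier uptake would point towards endosomal trafficking or uncoating.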